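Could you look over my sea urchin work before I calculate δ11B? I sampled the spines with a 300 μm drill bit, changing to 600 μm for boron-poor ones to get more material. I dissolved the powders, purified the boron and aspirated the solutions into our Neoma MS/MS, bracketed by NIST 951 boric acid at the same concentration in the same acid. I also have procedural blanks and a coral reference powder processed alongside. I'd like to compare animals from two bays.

You can use routine solution bracketing for these data.

Taking a wider sample for more boron does cause trouble on the Neoma when a nanosecond laser sends material straight into the plasma. There, a beam broader on the carbonate than on the reference glass inflates δ11B, and the two diameters need to be equal. Your boron arrived as a purified solution, just as the standard did. The plasma receives the same kind of aerosol whichever bit made the hole, so you have no reason to redrill.

I would proceed in this order.

1. Subtract the acid blank from the intensities, and calculate R = 11B/10B for each run.
2. Calculate δ11B = 1000 × (R_sample/R_951 − 1), where R_951 is the mean of the standards immediately before and after.
3. Compare the procedural blank with the boron recovered from your smallest samples, and correct for it if it matters.
4. Confirm that the coral powder agrees with its accepted value within uncertainty, which tests both chemistry and measurement.
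5. Average the results for each urchin and compare the bays, treating animals as the replicates and including both drill sizes.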